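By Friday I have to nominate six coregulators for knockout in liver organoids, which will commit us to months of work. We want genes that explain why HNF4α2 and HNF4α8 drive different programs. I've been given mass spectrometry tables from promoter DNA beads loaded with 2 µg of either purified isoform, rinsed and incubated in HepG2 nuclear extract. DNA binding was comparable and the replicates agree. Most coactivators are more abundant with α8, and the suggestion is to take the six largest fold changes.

My shortlist depends on whether 2 µg suited both isoforms. If α2 peaks at a several-fold lower input, its excess could have suppressed coactivator recovery, and I'd be knocking out false α8 preferences. Rinsing and spare DNA don't exclude that, and replicates would simply repeat it. The effect is sparsely documented, so I need a test before nominating anything.

I'll request complete pulldowns under the original conditions, with no factor and with each isoform doubling from 0.06 to 4 µg, going further if recovery is best at an end. We'll blot a shared, established coactivator outside my shortlist, a second to corroborate it, a common HNF4α epitope and a factor-independent loading control. For each isoform, I want the lowest input that brings the first coactivator near its maximum above background.

If 2 µg is off either optimum, we repeat the comparison three times at the separate inputs. I'll rank using both absolute recovery and (candidate − no-factor signal) / HNF4α retained after washing. Knockouts go to candidates whose preference survives nearby doses and chromatin immunoprecipitation. Friday may have to slip.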